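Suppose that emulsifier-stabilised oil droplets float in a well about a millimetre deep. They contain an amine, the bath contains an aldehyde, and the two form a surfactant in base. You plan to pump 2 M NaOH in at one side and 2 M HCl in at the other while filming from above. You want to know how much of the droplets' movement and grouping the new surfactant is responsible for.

**1. If the droplets stream away from the base inlet, does that show that the surfactant is driving them?**

No. The direction fits Marangoni flow, in which a surface is pulled away from a region of low tension, but the feeds can produce it too. In one amine and aldehyde emulsion, opposed 2 M feeds set up two counter-rotating vortices even when a precursor is missing and no product can form. Clustering in that emulsion does require both precursors and the base. A single film can therefore show two behaviours with different causes.

**2. Which runs would separate those causes?**

Prepare the complete mixture, a version without the amine, and a version without the aldehyde. Above all, keep the feeds and depth identical. Turning off the base would stop the reaction, but it would also change the background flow.

For each run, put 160 µL at pH 2 in a 12 mm well. Deliver each feed at 90 µL/h and withdraw 180 µL/h through an outlet perpendicular to the inlets. The complete mixture has 400 mM amine in the droplets and 40 mM aldehyde in the bath. Track the droplets and average their velocities over 120 s. Write down the flow pattern, the speed and the extent of clustering as three separate results.

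**3. How should those results be read?**

If the vortices survive without product, the product gets no credit for the pattern, although it could still alter the speed. If circulation stops or slows markedly in both omissions, the product contributes, since its absence is what those runs share. A change in only one omission points to that precursor. Apply the same reasoning independently to clustering.

Your report should assign to the surfactant only those behaviours that vanish or clearly weaken in both incomplete mixtures.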